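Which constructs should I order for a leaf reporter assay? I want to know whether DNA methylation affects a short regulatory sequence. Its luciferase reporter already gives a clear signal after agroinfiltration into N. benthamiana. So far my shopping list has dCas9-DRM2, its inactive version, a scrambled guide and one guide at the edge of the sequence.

Accepted answer: Add the demethylase dCas9-TET1 and its catalytically dead counterpart. Your reporter may get methylated by the plant, in which case DRM2 could miss a dependence that demethylation would expose. Order a central guide too, and test each guide separately against scrambled, as editing seems short-ranged. Dimming specific to active TET1 means methylation helps expression, while brightening means it represses. Support for host methylation is limited and indirect, so check both baseline and editing by bisulfite sequencing. Should the sequence prove saturated, move the methyltransferase experiment to methylation-free Saccharomyces cerevisiae.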